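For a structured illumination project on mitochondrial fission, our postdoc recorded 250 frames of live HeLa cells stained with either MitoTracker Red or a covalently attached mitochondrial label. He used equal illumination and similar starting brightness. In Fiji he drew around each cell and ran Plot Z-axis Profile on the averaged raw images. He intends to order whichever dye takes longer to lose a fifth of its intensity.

Each point on his profiles comes from dye inside mitochondria plus any that has left them. Under sustained light, MitoTracker Red can relocate to the endoplasmic reticulum while remaining fluorescent. Its profile may even climb initially, and a label that stays put can wrongly finish second.

Before ordering, he should segment mitochondria with a new threshold per frame, verifying that reticulum is left out. He should graph their background-corrected mean, relative to frame one, alongside each profile and read the one-fifth loss from the mitochondrial trace. Stray staining and swelling should be reported separately.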